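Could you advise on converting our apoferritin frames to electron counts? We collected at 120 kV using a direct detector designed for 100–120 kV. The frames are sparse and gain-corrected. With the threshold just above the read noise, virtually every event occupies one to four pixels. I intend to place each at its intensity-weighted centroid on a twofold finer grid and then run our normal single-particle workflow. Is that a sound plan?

Yes, go ahead with centroids. They become unreliable when a substantial share of electrons leave extended footprints, as happens on sensors designed for 300 kV and operated at 120–200 kV. In events of roughly five pixels and upward, a faint tail attributed to backscattering draws the calculated position away from the true one. The remedy there is to distribute each large event's count uniformly over its pixels.

Your detector is working in its intended range, and virtually all your events cover four pixels or fewer. You therefore have almost nothing to which that remedy would apply. Compact events are located well by their centroids, and spreading them would only blur useful positional information.

For each event, calculate x = Σ(I × pixel x)/ΣI, where I is the pixel intensity, and do the same for y. Add one count at that position on your finer grid. Sum the counted frames into dose fractions, correct the motion and carry on with your usual picking and refinement.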